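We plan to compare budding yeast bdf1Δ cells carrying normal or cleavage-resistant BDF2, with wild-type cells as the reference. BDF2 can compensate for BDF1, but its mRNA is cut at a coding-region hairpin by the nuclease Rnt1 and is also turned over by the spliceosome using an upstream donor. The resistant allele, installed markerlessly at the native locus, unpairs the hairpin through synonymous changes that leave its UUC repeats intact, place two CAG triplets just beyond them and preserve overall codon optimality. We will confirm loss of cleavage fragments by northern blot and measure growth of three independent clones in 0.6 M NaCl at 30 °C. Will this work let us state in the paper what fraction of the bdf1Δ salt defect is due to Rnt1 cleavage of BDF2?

Growth in salt and the disappearance of northern fragments are the two observations. The proposed fraction is the growth recovered by the resistant allele divided by the gap between bdf1Δ and wild type. It measures the contribution of Rnt1 only if the edits remove cleavage without otherwise changing BDF2 output.

Altered protein function is not a concern with synonymous changes, and preserved codon optimality makes a large translational effect unlikely. Markerless replacement leaves the promoter and untranslated regions alone. Three independent clones should expose a stray suppressor, which would rarely arise identically in all of them.

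The new RNA sequence is more troubling. UUC repeats form a pyrimidine-rich tract, and a CAG just downstream of such a tract is a favorable splice acceptor. This transcript already has an upstream donor that engages the spliceosome, and unpairing the hairpin would expose the region further. Given a suitably placed branch point, the edits could create an efficient acceptor and divert more RNA into spliced products that are degraded or cannot encode normal Bdf2. Branch-point position is not given, so this is a plausible risk and not a definite outcome.

The northern check would not settle it, because Rnt1 fragments would vanish whether the message was rescued or lost through splicing. Weak growth rescue could then be read as a small role for Rnt1, when one decay route had merely been exchanged for an artificially strengthened one. All three clones would share that error. Ordinary spliceosomal turnover of spared RNA is different, since it belongs to the true effect of removing cleavage.

As designed, the work cannot reliably support a numerical fraction. The hairpin should be unpaired with other synonymous changes that introduce no acceptor-like sites, and the new allele checked in salt for full-length BDF2 abundance and novel splice junctions. If it passes, the paper can report the fraction of the defect relieved by preventing cleavage in 0.6 M NaCl at 30 °C.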